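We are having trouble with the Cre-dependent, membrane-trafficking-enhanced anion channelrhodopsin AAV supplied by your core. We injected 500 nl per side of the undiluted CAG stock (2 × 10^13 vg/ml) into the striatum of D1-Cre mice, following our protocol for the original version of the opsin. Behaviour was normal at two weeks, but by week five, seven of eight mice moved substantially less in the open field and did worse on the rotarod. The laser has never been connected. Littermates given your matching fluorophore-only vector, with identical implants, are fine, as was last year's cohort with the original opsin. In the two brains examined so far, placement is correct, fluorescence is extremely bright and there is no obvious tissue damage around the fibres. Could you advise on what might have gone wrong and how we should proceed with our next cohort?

The most likely cause is opsin overexpression impairing the D1 neurons, whose loss of function would reduce movement. Enhanced trafficking puts more channel in the membrane, so a dose that suited the original can be excessive, and the delayed onset fits accumulating protein. Your controls argue against surgery, implants or viral load alone.

The neurons could be silenced by a small dark conductance, or damaged by the protein burden. Stain your existing sections for NeuN, cleaved caspase-3, Iba1 and GFAP, and look for swollen axons, including in the substantia nigra. If possible, record from slices in darkness, where low input resistance with a chloride-dependent holding current would indicate leak. Both problems call for less expression. Please also send us the lot number so that we can check titre and purity, as a preparation problem is possible, though less likely.

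Before the next full cohort, pilot 1:10, 1:30 and 1:100 dilutions in sterile PBS, keeping 500 nl per side, with three or four mice each. Test laser-free behaviour at two, five and eight weeks, or through your intended endpoint. Choose the lowest dose giving electrophysiologically confirmed inhibition, and match the control titre.

If none combines normal behaviour with good inhibition, use a weaker promoter such as hSyn, or return to the original opsin. Please have your veterinary staff review the affected mice and monitor their weight.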